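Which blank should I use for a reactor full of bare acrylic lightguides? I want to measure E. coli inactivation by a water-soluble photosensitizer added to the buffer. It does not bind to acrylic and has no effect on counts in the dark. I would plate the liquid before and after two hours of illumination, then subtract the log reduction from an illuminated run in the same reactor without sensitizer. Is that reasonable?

Yes, your illuminated, sensitizer-free run is the right blank.

Such a correction goes wrong when the treatment and control present different surfaces to the cells. Bare roughened acrylic, for instance, lowers a suspended E. coli count by about half over a couple of hours, whereas the same material coated with ZnF16Pc hardly lowers it in darkness. Subtracting one from the other then takes away a loss that the treatment mostly never had.

Your sensitizer stays in solution and nothing is coated. The bacteria meet bare acrylic in both runs, so whatever background comes with the lightguides belongs to both. You also have no dark effect of the dye to account for.

1. Make one cell suspension and divide it. Add sensitizer to one portion and an equal volume of sensitizer-free buffer to the other.
2. Use the same lightguides, liquid volume, mixing, temperature and lamp setting for each. Clean the reactor the same way between runs, and alternate their order.
3. Plate a sample at the start and another after two hours. Keep the samples shaded during dilution and plating so that the dye does not continue working.
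4. Repeat the pair at least three times with fresh suspensions.
5. For every run, calculate L = log10(starting CFU per mL/final CFU per mL).
6. Within each pair, calculate L with sensitizer minus L without it. Average those differences and give their spread.

Do the subtraction in logs, since percentages of kill do not subtract in the same way. The blank covers the lightguide background and any harm from light alone in one measurement, so neither needs a second deduction.

Go ahead with your design, and report the mean difference as the inactivation due to the photosensitizer, with the blank's reduction beside it.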